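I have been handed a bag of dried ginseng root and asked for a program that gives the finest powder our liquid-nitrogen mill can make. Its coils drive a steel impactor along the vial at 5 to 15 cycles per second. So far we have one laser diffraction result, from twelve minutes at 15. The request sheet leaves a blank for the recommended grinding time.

I can't fill in a time until I know the rate. With a magnetic drive, top speed can leave root about twice as coarse as a middle setting, and extra minutes may never close the gap. Perhaps the field reverses before the stroke ends, although that is unproven. A time series at 15 could hand me a convincing plateau at the wrong size.

I'll weigh equal loads and run 8, 10, 12 and 15 per second, starting with 10. Each gets 5 minutes of precooling and four 3-minute cycles, with 1 minute of cooling between them. I want close spacing because being off by two can add roughly half to the diameter.

I'll rank them by D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction at diameter dᵢ, and check the 90th-percentile diameter for coarse leftovers.

Only then will I try cycles of 1 to 5 minutes at the winning rate, keeping the shortest on the plateau. The evidence for 10 is narrow, so I'll repeat the winner and its neighbors on fresh loads.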